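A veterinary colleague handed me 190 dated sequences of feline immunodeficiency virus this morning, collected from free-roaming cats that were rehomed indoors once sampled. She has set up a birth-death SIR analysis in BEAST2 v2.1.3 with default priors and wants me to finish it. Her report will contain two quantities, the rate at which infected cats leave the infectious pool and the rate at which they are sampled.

I will run her BEAST2 analysis as configured and take both rates from its posterior, because removal and sampling are what it estimates well.

I would hesitate if she needed total population size N or per-pair transmission rate β. With this version and these priors, N can come out around five times too large and β around ten times too small, even from converged chains. Early growth constrains their product, which lets them trade off, though that does not explain the direction of the error. For those parameters, I would cross-check using approximate Bayesian computation with a tree-shape kernel.

Her report uses neither, however, and the kernel method tends to be less accurate for the two rates she wants. Adding it would gain her nothing.

So I will run replicate chains, discard burn-in, confirm that they mix and agree, and send her medians with credible intervals. Experience with this model differs among labs, so I will also confirm that it recovers known rates from a few simulated alignments resembling hers.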